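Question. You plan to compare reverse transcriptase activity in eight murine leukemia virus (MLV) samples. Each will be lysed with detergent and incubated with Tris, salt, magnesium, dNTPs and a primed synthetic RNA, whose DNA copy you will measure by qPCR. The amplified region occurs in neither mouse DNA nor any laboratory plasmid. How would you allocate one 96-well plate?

Model answer. Carried-over DNA is the usual worry, but it lacks the amplified region.

A sparse mix raises another doubt, since machinery can be present and intact yet lack something it needs to finish its job. Permeabilized MLV cores copying their own genome, for instance, work poorly without millimolar ribonucleotides, even when stabilized by inositol hexakisphosphate (IP6). That requirement, however, concerns synthesis inside a core. Here detergent releases the enzyme onto an added template, a reaction that needs neither supplement, so no wells need be spent testing them.

Run each sample at three dilutions in triplicate, using 72 wells. Give 18 to a six-point enzyme standard curve and six to blanks, and compare samples within the linear range.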